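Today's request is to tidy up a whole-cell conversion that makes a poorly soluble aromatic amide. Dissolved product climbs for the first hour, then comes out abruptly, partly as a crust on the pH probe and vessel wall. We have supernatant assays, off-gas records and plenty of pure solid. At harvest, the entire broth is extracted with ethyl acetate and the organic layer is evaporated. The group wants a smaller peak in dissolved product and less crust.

Seed crystals are the standard answer, since they give the product somewhere to grow before supersaturation builds. When would I avoid them? In live feruloyltyramine cultures, limited evidence suggests that seeding makes the broth clog the coarse filter used to separate product from cells. If we harvested that way, I would start unseeded.

We dissolve everything into ethyl acetate, though. No cake has to drain, so that penalty cannot arise, and I can seed in the usual way.

I will slurry pure solid in medium, using a few percent of the expected product mass, and add it as the dissolved concentration passes saturation. I will keep the stirring strong enough to suspend it, follow the supernatant by HPLC, and inspect the probe and wall afterwards. When calculating yield, I will subtract the seed mass from the recovered product.

I will not promise a higher titer or steadier respiration. The aims are a lower peak and less crust, and I can check both directly.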